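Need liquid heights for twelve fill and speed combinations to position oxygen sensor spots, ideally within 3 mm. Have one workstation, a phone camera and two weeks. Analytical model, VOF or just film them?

Film them. Twelve conditions should take two or three days, and 3 mm is realistic with a phone. VOF could use up your fortnight on one workstation and would still need checking against video.

1. Use the actual flask, clamp, orbit and temperature, with your medium and a little food colouring. Use a spare flask if spots are already fitted.
2. Mark heights every 5 mm on the wall in two or three places, measured vertically from the base. Reading against these marks avoids most perspective error.
3. Stand the phone on a tripod off the shaker, about a metre away and level with the liquid. Use 240 frames per second, locked focus, an exposure near 1/1000 s if adjustable, and a diffuse, flicker-free backlight.
4. Take each fill through its speeds in ascending order, waiting a minute before recording ten seconds. Check the true rpm by counting frames.
5. Read the highest and lowest bulk liquid levels on the near wall over five to ten revolutions. Ignore the pale film left behind the wave, which is the easiest way to overestimate height.
6. Refill and repeat the two extreme conditions. Agreement within about 2 mm shows the method is repeatable enough.

For dissolved oxygen, choose the position covered for the largest share of each revolution, usually low down near the outer edge of the base. Film that area too, since at low fill and high speed there may be nowhere that stays submerged, and an exposed spot reads towards headspace oxygen. For headspace spots, allow at least 10 mm above the highest wetting. Try paper dots on the outside first, checking that the reader and clamp fit, before gluing anything.

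The analytical model of Büchs and colleagues is useful for interpolating to further conditions with water-like liquids, once checked against your videos. VOF becomes worthwhile if you later need shear or oxygen transfer as well.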